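At 4°C, a protein loosely associated with membrane rafts can resist detergent as well as one held tightly. Both end up in the pellet, so a mutation that weakens the association seems harmless. Near 20°C, the test becomes demanding enough to separate them.

Prostate cancer cells on an androgen receptor blocker offer a second example. Knocking down the receptor slows their assembly of RNA-protein granules under mild chemical stress, but the customary heavy dose erases the difference, probably by overpowering it. Both standard tests are so easy to pass that an impaired system passes too.

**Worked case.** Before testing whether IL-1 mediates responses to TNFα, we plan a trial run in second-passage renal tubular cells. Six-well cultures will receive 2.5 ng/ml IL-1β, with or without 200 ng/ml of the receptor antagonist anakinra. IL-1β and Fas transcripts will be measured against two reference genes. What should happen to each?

A competitive blocker is being set against a generous stimulus, so some signal will remain, and any response satisfied by that remainder will look uninhibited. The IL-1β challenge resembles the heavy stress, anakinra the knockdown, and a sensitive gene the cold pellet.

The analogies cannot say which gene is sensitive. In these cells it is Fas, which is almost fully induced by about one seventieth of this dose. Expect IL-1β mRNA to fall roughly tenfold and Fas to stay high, probably because lowering it requires removing over 98% of the ligand activity. Carried into the TNFα experiment, this anakinra dose could falsely exclude IL-1.

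Blocking one gene thus does not establish blockade of another behind the same receptor. Extend the trial run with IL-1β dilutions until Fas reaches baseline, below 1 pg/ml if required. Titrate anakinra against a dose that fully induces Fas and covers plausible endogenous exposure. Interpret a negative TNFα result only at a nontoxic concentration shown to return Fas itself to near baseline in that control.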